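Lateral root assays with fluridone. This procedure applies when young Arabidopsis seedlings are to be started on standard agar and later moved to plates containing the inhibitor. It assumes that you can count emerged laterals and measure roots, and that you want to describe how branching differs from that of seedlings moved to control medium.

1. Move five-day-old seedlings to mock medium or fluridone, starting at 800 nM. Transferring both groups controls for handling.
2. Mark every root tip at once. This is the essential step, because emerged laterals can rise in number on pretreatment root and fall on root formed later. Totals merge these responses, and new growth alone shows no sign of the rise.
3. Wait four days, then log lateral number and root length above and below the mark. Lengths matter because reduced growth may explain part of a decline below it.
4. Test each zone against its mock counterpart. An excess above the mark is a count, so it cannot be an artefact of dividing by a short root.
5. Check the direction in your own material. The pattern is established for Columbia on half-strength MS with 1% sucrose in constant light, and other lighting might alter it.
6. Report the zones separately whenever they disagree. Describe the result as a change in emerged laterals unless you have also counted primordia in cleared roots.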